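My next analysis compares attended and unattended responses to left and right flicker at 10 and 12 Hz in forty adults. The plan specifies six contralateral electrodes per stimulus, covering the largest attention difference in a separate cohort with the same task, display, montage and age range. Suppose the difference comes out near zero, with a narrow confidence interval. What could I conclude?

I'd be reading a null from a small patch of a large map. Such a null can deceive when the patch is picked for signal strength, because the greatest change may lie somewhere else. Flicker responses can peak contralaterally while attention acts ipsilaterally, which is why an effect of unknown location needs a cluster permutation test across the scalp.

That mistake requires response strength to have stood in for the effect's location, though. Our electrodes come from the attention difference itself, in independent and comparable data, so no such substitution is involved.

I'll average the six electrodes, run the paired comparisons with correction for two tags, and report the intervals. If they exclude an effect of the expected size, I'll conclude that the predicted modulation in this region did not replicate at that size.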